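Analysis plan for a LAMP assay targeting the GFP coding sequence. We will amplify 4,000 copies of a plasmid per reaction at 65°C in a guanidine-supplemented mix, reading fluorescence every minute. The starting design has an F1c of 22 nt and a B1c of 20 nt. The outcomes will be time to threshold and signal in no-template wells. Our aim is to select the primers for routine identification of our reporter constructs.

Stem length will be the experimental variable, because a search confined to conventional 20-22 nt stems can miss a faster or cleaner assay. We will compare the starting FIP/BIP pair with four pairs in which F1c and B1c are both cut back from the 5′ end to 18, 16, 14 or 12 nt. All other components will be fixed. Each stem's own nearest-neighbor Tm will be tabulated, with priority given to 12-17 nt stems above 45°C.

Each pair will have three positive and four no-template wells, followed for 90 minutes. Speed will be the median positive time at a common threshold. Background will be judged by the worst negative, since averaging can conceal one rising well.

Stems of 16-18 nt typically save about a quarter of the reaction time but can leave background, and the best length varies among sets. We will therefore exclude pairs with more than minimal background before ranking by speed. If all are excluded, we will extend the series to stem Tm values of 35-40°C. The fastest remaining pair that reliably detects our working input will go forward to validation.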